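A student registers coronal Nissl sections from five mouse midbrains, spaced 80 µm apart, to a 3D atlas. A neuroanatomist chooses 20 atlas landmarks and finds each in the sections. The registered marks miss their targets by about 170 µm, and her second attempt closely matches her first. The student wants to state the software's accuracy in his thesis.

**1. Can he say that the software is off by 170 µm?**

No. That distance includes the neuroanatomist's error, which can be several times the software's. Her two attempts show only consistency, since she could pick the same wrong section twice.

**2. How can he tell the contributions apart?**

He should cut the atlas digitally into oblique slices 80 µm apart, then rotate, shift, realistically warp and recontrast them, recording the true mapping G. Registration with unchanged settings gives T. She marks the unregistered slices blind, selecting sections herself. With a as the atlas landmark, s its true slice location and h her mark, her error is |G(h) − a|, the software's is |T(s) − G(s)|, and their combination is |T(h) − a|.

**3. What belongs in the thesis?**

All three distributions belong beside each real brain's distances, which should be labelled as combined error. If the real distances resemble her error, the evaluation has probably reached her limit. He should avoid subtracting them, because conditions differ, and describe simulated software error as optimistic.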